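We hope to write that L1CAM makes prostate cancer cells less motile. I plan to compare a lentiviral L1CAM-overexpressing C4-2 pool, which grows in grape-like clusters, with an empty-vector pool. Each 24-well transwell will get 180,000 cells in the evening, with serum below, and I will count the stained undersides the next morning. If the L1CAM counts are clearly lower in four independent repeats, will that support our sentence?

No. L1CAM-overexpressing C4-2 cells migrate much less than controls in a dense overnight assay, but more than controls in a sparse, shorter one. Repeating your protocol would only make one half of that picture more precise. The cells probably hold each other on top of the crowded membrane, although an attractant accumulating in the upper chamber could also keep them there.

Run two protocols side by side in 24-well inserts with 8 µm pores. Use 2 × 10⁵ cells for 16 hours in one. In the other, use 2 × 10⁴ cells and stop at an early time when a pilot of both pools gives countable migration. Give each protocol its own empty-vector wells and its own L1CAM-to-control ratio.

Should the ratios conflict, compare both densities at one time and look for clumps before swabbing. Track single cells before claiming a change in individual motility, since early counts can also reflect faster attachment. Report a shared direction if the protocols agree. Otherwise, show both and write that the effect depends on assay conditions.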